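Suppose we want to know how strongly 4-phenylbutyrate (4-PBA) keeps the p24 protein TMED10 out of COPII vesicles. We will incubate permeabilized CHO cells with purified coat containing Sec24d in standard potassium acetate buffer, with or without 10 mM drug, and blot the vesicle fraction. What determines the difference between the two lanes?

Packaging reflects export signals binding Sec24's B-site arginines. The drug's carboxylate binds there too, so the lane difference reflects displacement. Acetate occupies those same arginines in human Sec24a crystals grown in 500 mM acetate, and your buffer supplies over ten acetates per drug molecule. It might therefore weaken capture and mask some inhibition. Chloride supports this assay, although nobody has compared the two directly. Keep coat stocks in 500 mM NaCl, give controls 10 mM NaCl, and do the final wash and budding in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2.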